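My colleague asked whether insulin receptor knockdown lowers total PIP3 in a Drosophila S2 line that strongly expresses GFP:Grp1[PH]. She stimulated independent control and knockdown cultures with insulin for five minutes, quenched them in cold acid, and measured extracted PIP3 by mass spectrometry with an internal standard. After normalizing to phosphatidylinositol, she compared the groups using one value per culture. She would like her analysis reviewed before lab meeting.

The analysis is suitable as it stands. This sensor deserves caution when its fluorescence is used as the measure of PIP3. At high expression, it can keep lighting up the poles of fly embryos after Torso signaling is removed, conceivably because it binds other lipids. Regional brightness then misleads, and one needs membrane-to-cytoplasm ratios from individual buds followed through mitosis.

Her numbers, however, come from mass spectrometry of extracted lipid. Wherever the GFP sat in the cells, its fluorescence contributes nothing to the PIP3 peak. Both groups also share the same parent line and stimulation time. There is no reason to add segmentation or mitotic alignment.

She should finish in the usual way. After confirming that the peaks exceed the blanks and fall within the calibrated range, she should keep her internal-standard correction and phosphatidylinositol normalization, plot every culture, and report the group difference with a confidence interval. Provided that the knockdown is verified, a lower value supports reduced total PIP3 in this line after five minutes of insulin.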